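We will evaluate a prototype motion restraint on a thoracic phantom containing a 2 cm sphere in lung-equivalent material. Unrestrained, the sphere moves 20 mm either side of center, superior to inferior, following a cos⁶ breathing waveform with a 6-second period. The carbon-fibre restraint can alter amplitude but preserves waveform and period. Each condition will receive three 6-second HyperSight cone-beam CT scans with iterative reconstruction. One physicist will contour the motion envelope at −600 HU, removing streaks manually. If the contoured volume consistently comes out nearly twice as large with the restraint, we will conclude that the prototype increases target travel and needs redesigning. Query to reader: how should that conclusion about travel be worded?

A contoured envelope measures travel when every position visited by the target remains visible. That holds approximately for a maximum intensity projection of phase-resolved CT. A single cone-beam reconstruction instead approximates a time average, so a position appears dense only if the sphere occupies it for long enough.

The geometry provides a first check. The sphere occupies 4.2 cm³, and 40 mm of travel sweeps a total of 16.8 cm³. Doubling that envelope would require about 93 mm of travel, which is implausible for a passive restraint. A doubled contour therefore suggests that the unrestrained envelope was substantially undercontoured.

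The waveform supplies a mechanism. With cos⁶ motion, the sphere spends about 70% of the cycle in the exhale half of its path. Assuming lung near −800 HU and a sphere near 0 HU, a voxel needs about 25% occupancy to reach −600 HU. Along much of the inhale path, occupancy is only 20 to 30% on the axis and lower away from it, so much of the envelope can vanish. Reducing the amplitude concentrates occupancy and can lift that region above threshold. Less travel can thus produce a larger contour, although the size of the effect depends on the actual densities and reconstruction.

Each scan covers one full period, so no phase is omitted, but each phase is seen from limited angles. The resulting distortion depends on starting phase, and manual streak removal may erase real signal. Observer variability and the low-attenuation carbon fibre are unlikely to explain a consistent doubling. Three concordant scans establish repeatability without excluding a shared bias.

The conclusion should read: "The restraint nearly doubled the volume contoured at −600 HU. This does not establish increased travel and may reflect reduced motion making more of the envelope visible." Reduced travel is the more likely explanation, but remains unproven. Sphere excursion should be measured directly in both conditions before any redesign.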